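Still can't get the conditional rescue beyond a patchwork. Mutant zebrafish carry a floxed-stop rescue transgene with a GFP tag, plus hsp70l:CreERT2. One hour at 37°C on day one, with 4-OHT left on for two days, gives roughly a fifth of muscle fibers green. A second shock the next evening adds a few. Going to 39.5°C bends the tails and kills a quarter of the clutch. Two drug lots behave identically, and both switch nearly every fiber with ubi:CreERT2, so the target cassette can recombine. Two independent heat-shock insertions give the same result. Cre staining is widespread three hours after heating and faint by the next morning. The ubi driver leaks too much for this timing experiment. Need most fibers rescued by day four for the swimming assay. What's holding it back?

The likeliest limit is that each shock supplies CreERT2 only briefly and recombines few fibers. A few widely spaced shocks add little, so try many short, mild pulses in fresh 4-OHT.

1. If your timing allows, shock at 8 hours postfertilization (37°C, 35 minutes), then leave overnight in 10 µM 4-OHT. At 24 hours, put embryos singly in PCR tubes with 100 µL of 10 µM 4-OHT. Run 16 thermocycler cycles of 25 minutes at 37°C and 45 at 28.5°C, lid heat off, refreshing drug after cycle four. Give four more hours in dishes of 4-OHT, kept dark, then wash. Finish by early day three so rescue protein can accumulate.
2. Check whether muscle responds weakly, since widespread staining can hide this. Co-stain for Cre and myosin three hours after a late shock. If it is faint, start earlier, as your timing allows.

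This schedule may need tuning for muscle, so compare GFP and survival against one shock and drug-free cycling, and include heated siblings in the swimming assay. If it stays patchy, switch to a muscle-specific CreERT2, checking drug-free leak first.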